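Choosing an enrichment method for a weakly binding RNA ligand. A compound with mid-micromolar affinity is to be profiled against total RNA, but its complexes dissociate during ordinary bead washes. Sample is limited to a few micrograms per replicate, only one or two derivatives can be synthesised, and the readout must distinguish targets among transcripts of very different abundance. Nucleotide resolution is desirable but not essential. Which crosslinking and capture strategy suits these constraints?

Use photocrosslinking with a diazirine alkyne derivative, followed by click biotinylation and streptavidin capture (Chem-CLIP). The covalent bond survives denaturing washes, so dissociation no longer matters. Attach the diazirine alkyne where binding tolerates it, and make the second derivative a matched ligand-free control. Accept the click losses even with scarce RNA, because at these concentrations preinstalled desthiobiotin or its linker can capture enough unrelated RNA to hide targets, even when competition works.

Start near the Kd with 2 to 5 µg of refolded RNA, and irradiate at 365 nm for about 10 minutes. Click, remove free biotin, fragment to 100 to 200 nucleotides, capture, and prepare low-input libraries with unique molecular identifiers. Run triplicates, including competition with excess parent if soluble. Normalise to input to correct for abundance, then compare against the control probe.

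This locates binding regions, and reverse transcription stops can refine them later. If crosslinking yields are too low, a chlorambucil probe often captures more, though it favours guanines.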